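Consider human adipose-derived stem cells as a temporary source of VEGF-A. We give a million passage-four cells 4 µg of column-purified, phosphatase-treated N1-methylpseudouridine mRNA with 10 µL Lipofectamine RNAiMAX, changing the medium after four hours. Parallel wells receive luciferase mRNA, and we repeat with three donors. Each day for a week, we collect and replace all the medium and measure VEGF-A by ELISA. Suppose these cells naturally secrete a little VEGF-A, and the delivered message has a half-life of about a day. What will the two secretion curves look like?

My first question is whether the delivery method suits this cargo. RNAiMAX was developed for short RNA duplexes, but it relies on charge-driven complex formation and release into the cytoplasm, both of which also work for mRNA. No nuclear entry is needed, and adherent adipose stem cells take up such complexes well. VEGF-A has its own signal peptide, and these cells already secrete it.

Could the treatment kill enough cells to distort the curves? Primary cells can react to both lipid and foreign RNA. However, the dose is ordinary for a million cells, exposure lasts only four hours, and the modified nucleoside and phosphatase treatment reduce innate sensing. Column purification can leave some double-stranded RNA, so modest stress is possible. Even losing a fifth of the cells would only lower the curves, while erasing a severalfold increase would require losing most of them. The luciferase wells share the exposure, and viable cell counts would show its size.

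Since all the medium is replaced daily, each reading represents that day's secretion, with little carried forward.

I expect the VEGF-A mRNA curve to peak in the first collection, well above control, with day two possibly close because delivery and secretion take some hours. The excess should then roughly halve daily, reaching about a tenth of its peak around days four to five and a few percent by day seven, approaching baseline. The luciferase curve should stay low and fairly flat, perhaps drifting upward as cells multiply. Donors should differ more in height than in shape.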